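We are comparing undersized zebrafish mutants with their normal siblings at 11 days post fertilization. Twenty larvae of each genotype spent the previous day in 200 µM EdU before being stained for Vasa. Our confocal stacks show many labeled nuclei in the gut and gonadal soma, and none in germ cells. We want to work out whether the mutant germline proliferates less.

A cell scores with EdU only if it copies its DNA and incorporates enough analog to be seen:

Labeled fraction = replicating fraction × detection probability.

Labeled soma establishes detection for soma alone. In larval germ cells, that probability can be near zero, so your two zeros cannot distinguish the genotypes.

You therefore need a mark that cells make themselves, such as phospho-histone H3 (pHH3). Its yield depends on sensitivity and on how much of the cycle you score. Raise the first with an HRP secondary and fluorescent tyramide. Widen the second by accepting nucleus-wide prophase staining. Around half of wild-type germ cells can then score near day 10.

Image whole, stage-matched gonads at spacings of at most 5 µm and calculate:

Index = 100 × cells positive for both pHH3 and Vasa / all Vasa-positive cells.

Because G2 cells might contribute, this is only a relative measure. EdU performance varies among laboratories, so check yours by counting germ cells on alternate days from day 8 to 14. Growth without labeling shows that detection failed.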